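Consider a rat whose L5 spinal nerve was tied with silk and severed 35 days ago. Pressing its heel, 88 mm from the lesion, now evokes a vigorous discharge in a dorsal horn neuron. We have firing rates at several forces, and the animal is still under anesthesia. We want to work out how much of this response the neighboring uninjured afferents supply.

The discharge reflects every pathway connecting heel and cord. Severed L5 axons can skirt the knot, often in a barely visible strand, and rejoin the sciatic nerve. Their earliest arrival is roughly distance divided by maximum growth rate: 88 mm ÷ 4 mm/day = 22 days. Since 35 exceeds 22, the response may include regenerated input. Isolating spared input therefore requires cutting the stump and all regrowth at the original lesion. Record before and after, remembering that cutting also silences spontaneous L5 firing and may change spinal excitability. Finally, confirm that sciatic stimulation no longer activates L5 dorsal root filaments.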